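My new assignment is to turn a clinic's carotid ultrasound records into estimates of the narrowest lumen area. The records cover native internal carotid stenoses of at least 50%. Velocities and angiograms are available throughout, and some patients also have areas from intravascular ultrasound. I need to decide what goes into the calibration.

Most people would start by fitting area to peak velocity. I expect that to undersize the lumen of long lesions, because past roughly 7 mm, greater length tends to bring a faster jet at the same area, despite the added resistance.

I will record each narrowing's full angiographic length L, fit velocity = b × L/A + c using the known areas A, and estimate the others as b × L/(velocity − c), avoiding velocities near or below c. Support varies among labs, so I'll keep this only if it beats velocity alone on held-out patients.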